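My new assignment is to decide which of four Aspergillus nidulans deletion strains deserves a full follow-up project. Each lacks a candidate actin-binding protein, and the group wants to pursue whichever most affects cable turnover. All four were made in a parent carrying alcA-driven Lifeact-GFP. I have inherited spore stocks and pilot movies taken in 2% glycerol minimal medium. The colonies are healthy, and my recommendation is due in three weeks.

My ranking will only mean something if the parent's cables turn over normally, and on glycerol they probably do not. Derepressed alcA makes enough Lifeact to slow elongation around sixfold and roughly triple cable length, without reducing colony size. That stabilization could hide or distort a deletion's effect. I need new movies with less Lifeact.

1. I will grow the strains overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose and image them in it. Threonine induces alcA and glucose represses it, and together they give lower expression than glycerol.
2. I will dispense the glucose carefully from a stock. At 0.1% I would barely see a signal, while omitting it would give swollen tips, extra branches and stable meshes that could pass for mutant phenotypes.
3. I will try several concentrations near 0.01% in our actual chambers and take the dimmest condition that lets me track cables. Inoculum, volume and growth time must stay fixed, since glucose consumption may shift expression.
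4. I will capture a frame every 100–200 ms for 30–60 s. For cables that stay focused, I will divide length change by time, separately for growth and shrinkage, and note length just before disassembly.
5. Before ranking anything, I will confirm that the parent has normal tips, cables of about 2–5 µm and rates near 0.4–0.6 µm/s. Meshes or rates around 0.1 µm/s will mean adding slightly more glucose.
6. If I can get an alcA GFP-tropomyosin strain, I will use it as a reference on 2% glycerol, which suits that marker. It must be a separate strain, because Lifeact would slow the cables seen by both labels in one cell.

Then I can rank the deletions by their departure from the parent. Support for this medium is thin and some stabilization may persist, so I will recommend confirming the leading candidate with tropomyosin.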